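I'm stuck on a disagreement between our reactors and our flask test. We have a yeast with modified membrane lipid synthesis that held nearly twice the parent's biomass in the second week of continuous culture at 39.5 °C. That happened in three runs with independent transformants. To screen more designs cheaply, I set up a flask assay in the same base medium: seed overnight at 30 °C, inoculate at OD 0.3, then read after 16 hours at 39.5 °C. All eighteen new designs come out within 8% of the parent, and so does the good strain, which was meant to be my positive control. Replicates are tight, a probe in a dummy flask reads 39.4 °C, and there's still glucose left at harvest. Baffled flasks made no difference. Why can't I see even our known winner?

Your flask test probably ends before the advantage begins, which can take a couple of days. Sixteen hours from OD 0.3 allows only about four or five doublings, by cells that may still rely on membranes and reserves made at 30 °C. The reactors showed a difference in week two, long after those were diluted out. Check when the reactor traces first separate, as that tells you roughly how long the assay must run.

Take just the parent and winner, five lineages each, and passage them at 39.5 °C, resetting to OD 0.1 in prewarmed medium every 24 hours (start lower if glucose runs out). Record OD at each transfer for about seven passages, even if the first two match, and compare once both strains' densities stabilise. Extend to 10 to 14 days if they're still drifting or the reactors separated late. If they separate, use the shortest reliable duration as your screen. As a shortcut, if a reactor is running, seed your current assay with week two cells. A gap there points to culture history.

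If passaging doesn't separate them, the benefit probably depends on reactor conditions. Your flasks have spare glucose and presumably drifting pH, whereas the reactors may be nutrient limited and pH controlled. Try buffering to the reactor pH and, if appropriate, slow glucose release. Failing that, barcode the designs and compete them in one reactor with both controls.

Keep all eighteen designs, since an assay that misses your positive control hasn't ruled any out.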